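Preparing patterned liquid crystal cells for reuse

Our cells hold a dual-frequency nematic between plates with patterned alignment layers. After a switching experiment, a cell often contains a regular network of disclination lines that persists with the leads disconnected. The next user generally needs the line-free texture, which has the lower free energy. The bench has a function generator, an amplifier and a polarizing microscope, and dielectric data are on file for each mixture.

Most people would apply a low frequency, stand the director upright and switch off. However, an energy barrier separates the textures, so the network can survive bulk reorientation and partly return. Extra voltage is no dependable cure.

1. Look up the crossover, where the dielectric anisotropy changes sign, at your working temperature. It rises as the cell warms.
2. Sweep downward through it at constant, moderate amplitude, such as 5 kHz to 1 kHz at 8 Vrms for a 1.7 kHz crossover. This is the essential step, because strong director fluctuations near crossover disrupt the lines.
3. Allow tens of seconds and watch for breakup. The best rate is not established, so slow down or raise the voltage if lines survive.
4. Hold below crossover until the cell is mostly vertical and free of lines, then switch off so it can relax.
5. Inspect at zero field, including without polarizers, since crossed polarizers can hide lines. A few domain boundaries are acceptable, but periodic patches mean failure.
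6. Check several cycles, because the supporting evidence is only qualitative.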